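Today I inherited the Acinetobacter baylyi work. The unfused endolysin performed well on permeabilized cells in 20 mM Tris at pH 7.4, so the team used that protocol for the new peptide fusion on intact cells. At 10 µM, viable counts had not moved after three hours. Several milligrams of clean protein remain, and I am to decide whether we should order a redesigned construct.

Test the existing fusion across buffer type, pH and time before ordering anything. That will be my advice, because the parent's preferences need not carry over. Fusions can appear dead in Tris at pH 7.4, even without salt, while killing strongly in equally neutral HEPES or mildly alkaline Tris. There is too little evidence to simply adopt HEPES, so I'll vary both factors.

I need four solutions, namely 20 mM Tris and 20 mM HEPES at both pH 7.4 and 8.0, checked warm. Each receives roughly a million washed CFU/mL, then either enzyme or the same volume of its storage buffer, with salt carryover kept low. I'll incubate at 37°C and count neutralized samples at 0, 1, 3, 6 and 12 hours. Subtracting log10 treated CFU from log10 matched control CFU gives the reduction, provided the control holds steady.

Dose comes afterward, since extra enzyme doesn't always help. A one-log drop in three separate cultures would establish conditional activity. Flat counts everywhere would justify the redesign.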